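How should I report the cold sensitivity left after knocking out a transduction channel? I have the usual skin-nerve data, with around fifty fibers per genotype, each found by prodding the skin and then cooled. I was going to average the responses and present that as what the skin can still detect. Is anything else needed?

Best answer: Yes, you need a second search. Fifty units can miss a class making up as much as 6% of fibers (roughly 3/n), even one that responds to prodding. If it fires hard to cold, you will underestimate what survives, and different genotypes may seem alike. In every genotype, warm the bath to 33–35°C and hunt for receptive fields with ice held just clear of the tissue. Cover at least 100 filaments per knockout, then give the units you find controlled cooling. Present them separately, and calculate percent responders from your original sample only.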